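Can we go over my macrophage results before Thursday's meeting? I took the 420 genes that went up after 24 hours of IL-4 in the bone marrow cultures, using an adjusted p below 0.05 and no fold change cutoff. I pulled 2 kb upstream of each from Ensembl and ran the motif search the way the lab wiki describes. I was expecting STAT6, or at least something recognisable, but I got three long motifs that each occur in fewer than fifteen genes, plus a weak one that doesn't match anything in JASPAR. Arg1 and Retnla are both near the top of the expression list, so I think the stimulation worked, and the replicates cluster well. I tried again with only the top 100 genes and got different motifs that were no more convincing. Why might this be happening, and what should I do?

Most likely you're searching the wrong regions for a mixed set of genes. STAT6 binds largely at distal and intronic enhancers, and by 24 hours many induced genes are indirect targets. Arg1 and Retnla do suggest the stimulation worked.

The long, rare motifs are probably repeats or sequence shared by paralogues. Look at which genes carry them, then mask repeats and keep one promoter per close family. Check the wiki's background too, which should be GC-matched promoters of expressed, unchanged genes.

Before Thursday, keep genes induced at least twofold and run known-motif enrichment with HOMER or AME, from about 500 bp upstream to 100 bp downstream of the start. This is more sensitive than de novo discovery. Look at STAT6 specifically, since it prefers a different half-site spacing from other STATs, and at EGR2, which drives much of the later response.

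The most informative test is to download published STAT6 ChIP-seq peaks from IL-4-treated mouse bone marrow macrophages and ask whether your genes have one within 50 kb more often than unchanged genes do. If so, search 200 bp windows around those peaks for partner motifs. For independent motif evidence, use ATAC-seq peaks that open with IL-4. If neither helps, a published one to four hour expression dataset will help pick out the direct targets.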